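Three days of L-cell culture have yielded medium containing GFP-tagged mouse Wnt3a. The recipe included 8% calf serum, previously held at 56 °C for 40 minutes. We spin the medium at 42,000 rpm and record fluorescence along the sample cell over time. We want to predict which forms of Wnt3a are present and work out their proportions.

Begin at secretion. Wnt3a carries a lipid that needs shielding from water, so it binds afamin or assembles into larger particles, leaving almost no monomer.

Each tag contributes fluorescence, so areas in the fitted sedimentation distribution, c(s), track amounts of Wnt. After correcting to water at 20 °C and subtracting a nonexpressing control, call the afamin area near 7.0 S A, the area from the probable 9.6 S trimer upward H, and any remainder R. The carrier-bound fraction is then f = A/(A + H + R).

With intact serum, f is roughly a third, and H is already about half the total. Heating at 56 °C impairs complex formation, so A falls while H persists. It follows that our medium should contain mostly large assemblies, despite its ample serum.

The size of the fall cannot be derived, because it may vary with lot and heating time. Measure f in parallel cultures containing unheated, heated, and heated but afamin-supplemented serum from one lot. It should drop and then recover.

Nothing here implies inactivity. The assemblies appear to signal and can be dissociated by Wnt-binding proteins.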